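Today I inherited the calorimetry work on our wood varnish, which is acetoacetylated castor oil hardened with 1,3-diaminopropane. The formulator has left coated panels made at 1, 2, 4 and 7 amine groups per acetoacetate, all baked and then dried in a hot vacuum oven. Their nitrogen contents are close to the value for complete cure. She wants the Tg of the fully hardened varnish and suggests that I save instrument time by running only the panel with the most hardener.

Her shortcut works only if Tg climbs to a plateau, so I need to think about what a half-attached hardener molecule can do. Three spacer atoms plus three makes a six-membered ring. The dangling amine could close onto its own enamine, giving an aminal that ties nothing together and probably outlasts the vacuum oven. The richest panel might be among the least crosslinked. Nitrogen analysis counts rings and bridges alike, so it cannot reassure me.

I will run every panel, noting transition widths, and add coatings at 1.2, 1.5 and 2.5 because the maximum probably lies just above stoichiometry. A parallel set with a long ether diamine should level off and will be my control.

On the new coatings I will compare infrared spectra before and after drying. Bands at 1739 and about 1238 cm⁻¹ without the 1714 cm⁻¹ ketone would point to aminal. I am borrowing a likely mechanism from polyglycerol, and castor oil may differ, so I will also swell detached pieces before calling any formulation fully hardened.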